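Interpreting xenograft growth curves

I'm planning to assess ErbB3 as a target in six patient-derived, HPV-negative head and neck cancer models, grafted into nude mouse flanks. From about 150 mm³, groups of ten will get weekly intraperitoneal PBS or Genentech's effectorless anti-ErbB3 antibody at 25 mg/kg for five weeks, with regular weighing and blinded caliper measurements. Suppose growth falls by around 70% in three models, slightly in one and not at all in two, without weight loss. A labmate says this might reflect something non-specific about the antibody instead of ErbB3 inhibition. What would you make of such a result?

Each injection puts about 0.6 mg of antibody into a 25 g mouse, from where most reaches the circulation and some enters the graft. PBS does not control for that protein load or any accompanying impurities. These could slow growth by making the animals ill or stimulating innate immunity, but illness sufficient to cut growth by 70% would usually affect weight and should affect all six models to some degree. Stable weights and two unaffected models argue strongly against it.

Within the graft, the antibody can bind ErbB3, remain free or be cleared. Bound antibody could ordinarily recruit the natural killer cells and macrophages that nude mice retain, killing cells without inhibiting signalling. The effectorless Fc largely closes that route. The remaining possibility is binding to an unintended antigen. That antigen would have to be engaged strongly, be important for growth and matter in only some of the models. This is possible, but much less likely than variable dependence on the intended receptor, for example through differences in neuregulin supply.

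The final number comes from calipers, which measure stroma, fluid and dead tissue along with living carcinoma. Loss of fluid could shift volume modestly, but could hardly sustain a 70% growth difference over five weeks. Retained dead tissue would tend to understate the benefit.

The result would therefore be good evidence that ErbB3 blockade substantially slows growth in a subset of these HPV-negative cancers, here three of six, with one marginal responder and two resistant models. The labmate's explanation is unlikely and does not change that reading. Reduced phospho-ErbB3 in treated tumours, or the same response pattern with a second blocking antibody, would strengthen the mechanism, but the planned comparison already supports pursuing ErbB3 as a target.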